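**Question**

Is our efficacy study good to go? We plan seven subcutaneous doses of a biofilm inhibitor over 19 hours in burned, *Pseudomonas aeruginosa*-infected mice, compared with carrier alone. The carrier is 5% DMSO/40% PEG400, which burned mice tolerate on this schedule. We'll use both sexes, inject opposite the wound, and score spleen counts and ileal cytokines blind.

**Best answer**

People will ask about solvent toxicity, but you say this schedule is tolerated.

What you haven't established is whether your zero point is really zero. A comparator that shares the treatment's action makes that treatment look feeble. In RNA splicing assays, for instance, a supposedly neutral sequence can suppress a splice site, so true suppressors score as inactive against it.

Your carrier is that neutral sequence. It can ease the infection in your controls, and you could shelve a good inhibitor.

Specifically, 40% PEG400 stops *P. aeruginosa* growth, and with 5% DMSO it can cut organ counts and inflammation even when given away from the wound. Your carrier-only group can't recover the benefit this hides. Look for an inactive vehicle first, such as 10–20% w/v aqueous hydroxypropyl-β-cyclodextrin, and verify it. Run growth curves, then compare it with equal-volume saline over all seven doses in infected mice, since tolerability says nothing about masking. Accept only a shift that is small beside your expected effect, and keep both controls.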